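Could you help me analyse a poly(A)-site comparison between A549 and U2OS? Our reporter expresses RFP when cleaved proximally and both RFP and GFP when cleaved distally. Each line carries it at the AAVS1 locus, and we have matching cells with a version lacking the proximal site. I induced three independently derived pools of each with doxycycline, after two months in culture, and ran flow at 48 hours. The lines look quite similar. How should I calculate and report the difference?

You can analyse these data as they stand. Similar readings would worry me if they came from freshly transfected plasmid, which can conceal differences between lines. The remedy then is to integrate the reporter, for example with piggyBac. Yours already sits in the genome at AAVS1, and two months of growth is ample to dilute out leftover plasmid, so there is nothing to rebuild.

First, gate on live, single, RFP-positive cells and check that GFP is above background. Calculate log2(RFP/GFP) for each cell and take the median for each pool.

Next, subtract the mean of that line's control pools to correct for differences in translation. A higher corrected value means more proximal cleavage.

Finally, compare the lines using the three pools as replicates, since individual cells are not independent experiments. Plot every pool and report the difference in means with its 95% confidence interval.

If the interval is narrow and includes zero, say that the lines use this pair of sites similarly. If it is wide, say that the comparison is inconclusive and add pools.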